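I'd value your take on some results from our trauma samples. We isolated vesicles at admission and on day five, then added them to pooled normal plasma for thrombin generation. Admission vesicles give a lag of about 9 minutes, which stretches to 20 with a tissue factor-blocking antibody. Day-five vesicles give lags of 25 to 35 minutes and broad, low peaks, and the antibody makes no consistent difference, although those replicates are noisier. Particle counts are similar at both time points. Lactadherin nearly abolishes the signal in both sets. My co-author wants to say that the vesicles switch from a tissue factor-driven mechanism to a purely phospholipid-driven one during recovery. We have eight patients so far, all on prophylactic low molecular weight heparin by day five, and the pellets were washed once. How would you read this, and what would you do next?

I'd read this as tissue factor (TF) activity at admission that becomes undetectable by day five, which doesn't establish a switch. TF also needs phosphatidylserine, so lactadherin would suppress either mechanism. Phospholipid alone doesn't initiate clotting, and lags of 25 to 35 minutes may reflect contact activation or a little TF damped by the plasma's tissue factor pathway inhibitor (TFPI), with enough noise to hide an antibody effect.

Heparin carryover could also give late, low curves. One wash should remove most of it, but it's completely confounded with time point, so I'd check that first.

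1. Rerun a few day-five preps with and without heparinase, including heparin-spiked plasma as a control. Also spike admission plasma with prophylactic levels before isolation to see whether any inhibition survives your wash.
2. Measure TF directly by factor Xa generation, with and without the antibody.
3. Measure phospholipid activity by prothrombinase assay. A shift towards phospholipid predicts that this holds up while TF falls.
4. Repeat the TF antibody comparison at both time points in plasma preincubated with anti-TFPI antibodies (start at 100 µg/mL, 15 minutes at 37°C), which should shorten and steady the lags. Use a pool collected in low-contact-activation tubes, and check that blanks stay flat.
5. Run thrombin generation separately with corn trypsin inhibitor, buffer blanks and healthy donor vesicles. Loss of the day-five signal would point to contact activation.

Similar particle counts don't help much, since lipoproteins can dominate them. Analyse the eight patients as pairs, and collect future samples at heparin trough.

For now, I'd write that "TF-dependent activity was evident at admission but not detectable on day five, while thrombin generation remained phosphatidylserine-dependent."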